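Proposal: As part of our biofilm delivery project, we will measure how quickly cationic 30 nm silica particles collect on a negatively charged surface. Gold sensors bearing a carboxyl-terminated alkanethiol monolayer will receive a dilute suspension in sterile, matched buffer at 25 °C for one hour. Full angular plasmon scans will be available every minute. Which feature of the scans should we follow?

Review: A short run that infers arrival from an optical signal invites the question of whether anything could be leaving at the same time, since departures can cancel arrivals. Under a biofilm, the resonance angle can decline for some eight hours even with penetrating particles, probably because the film becomes less compact near the gold. Minimum reflectivity is then the better early guide.

That requires a soft layer with material to lose from the sensing zone. These sensors carry just one anchored layer of molecules, so there is nothing comparable to loosen. Follow the resonance angle in the ordinary way: record a buffer baseline, inject, and take the initial slope as the relative deposition rate.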